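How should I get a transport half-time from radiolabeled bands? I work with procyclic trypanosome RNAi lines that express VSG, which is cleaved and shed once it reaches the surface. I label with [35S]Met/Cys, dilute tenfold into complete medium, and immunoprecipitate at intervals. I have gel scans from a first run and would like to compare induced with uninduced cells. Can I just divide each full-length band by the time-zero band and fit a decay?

First check that labeling really stops at time zero. In some lines of this kind, incorporation continues for up to 30 minutes after dilution. New label hides early loss and leaves your denominator too small, so transport looks slower than it is.

Chase both cultures with and without cycloheximide, sampling at 0, 5, 10, 20 and 30 minutes. Try 10–100 µg/mL final to find the lowest dose that stops incorporation. Immunoprecipitate cells and medium, then add the full-length and released signals together.

If that total climbs without drug, repeat your experiment with cycloheximide already in the prewarmed chase medium for every culture. If it is flat, dilution suffices. The problem is known from only a few related lines, so yours may be fine.

Then chase for about four hours, fit the remaining full-length fraction from three biological replicates to F(t) = exp(−kt), and report ln(2)/k with a confidence interval. Blocking translation could itself affect trafficking, so also compare the later decay rates with and without drug.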